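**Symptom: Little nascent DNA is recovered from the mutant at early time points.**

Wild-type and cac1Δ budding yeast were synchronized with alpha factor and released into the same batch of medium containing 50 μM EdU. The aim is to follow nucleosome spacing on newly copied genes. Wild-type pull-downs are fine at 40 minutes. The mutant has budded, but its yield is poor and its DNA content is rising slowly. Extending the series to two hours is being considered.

**Likely cause:** EdU at a dose that suits wild type can activate the checkpoint and severely slow S phase in cac1Δ. Unlabelled, this mutant replicates roughly on schedule. A longer series may improve yield, but it will compare stressed with unstressed chromatin.

**Confirmation:** Release each strain with and without EdU, following DNA content and a checkpoint marker such as Rad53 phosphorylation. Evidence for the sensitivity is qualitative, and lower doses or pulse-chases need this same check.

**Remedy:** Repeat both strains with density labelling, which does not alter DNA chemistry.

1. Make the DNA uniformly heavy by growth at 30°C on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. The deuterium helps short fragments separate.
2. Add alpha factor for 90 minutes. Filter, wash and continue the arrest for 60 minutes in light rich medium.
3. Wash and release at 23°C into light medium, omitting EdU.
4. Begin fixing near 33 minutes, continue about every five until 60, and finish at 80. Adjust for your strains.
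5. Purify MNase-digested DNA and add it to CsCl made at 1.4 g per gram of Tris-EDTA.
6. Run a vertical rotor for 50 hours at 65,000 rpm, 18 hours at 50,000 and 3.5 hours at 28,000.
7. Take about 20 fractions, then dialyse and sequence each digest's heavy-light (replicated) and heavy-heavy (unreplicated) pools.

**Verification:** Early heavy-light coverage should centre on origins and broaden similarly in both strains. Age in minutes is the one-sided distance in kilobases containing half the reads around isolated origins, divided by 1.6. Compare promoter-aligned peaks between pools and confirm with dinucleosome lengths. Expect mutant nascent spacing to stretch from roughly 165 to 170 bp in mid S phase before largely recovering.

**Limitations:** Enrichment is about sixfold, against twentyfold with EdU, and the youngest accessible DNA is about five minutes old.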